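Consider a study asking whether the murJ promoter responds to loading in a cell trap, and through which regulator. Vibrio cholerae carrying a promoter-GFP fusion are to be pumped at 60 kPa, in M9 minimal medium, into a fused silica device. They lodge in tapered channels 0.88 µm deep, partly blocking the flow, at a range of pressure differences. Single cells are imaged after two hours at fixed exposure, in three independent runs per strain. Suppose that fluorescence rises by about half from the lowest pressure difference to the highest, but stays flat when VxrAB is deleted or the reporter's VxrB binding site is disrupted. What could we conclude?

If this result misled you despite clean controls, the likeliest route would be something that varies with pressure difference and also signals through VxrAB. Both mutants would stay flat whether the trigger was deformation or some other feature of the trap, so they cannot separate those possibilities.

Silica contact, medium and time in the device are shared across the pressure range, which makes them poor explanations for a graded rise. Local nutrient or oxygen supply could vary, because flow past a lodged cell depends on pressure. However, the channels are only partly blocked, fresh medium keeps arriving, and small molecules diffuse across a cell's length in milliseconds. Supply would need to differ enough to activate an envelope stress pathway, which seems unlikely. Deformation, by contrast, follows directly from the pressure difference.

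The other route is optical, since cells pushed farther into the taper change shape and could look brighter without making more GFP. That would also affect the mutant strains, so their flat responses argue against it, provided their fluorescence is measurably above background.

You could therefore conclude that increasing load in this trap raises murJ reporter output by about half, and that the response requires VxrAB and its binding site, consistent with VxrB acting directly at the promoter. Mechanical stress on the envelope is the likeliest trigger. Showing that VxrA itself senses force, or that other kinds of loading act similarly, would take further experiments, but your question about the trap needs neither.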